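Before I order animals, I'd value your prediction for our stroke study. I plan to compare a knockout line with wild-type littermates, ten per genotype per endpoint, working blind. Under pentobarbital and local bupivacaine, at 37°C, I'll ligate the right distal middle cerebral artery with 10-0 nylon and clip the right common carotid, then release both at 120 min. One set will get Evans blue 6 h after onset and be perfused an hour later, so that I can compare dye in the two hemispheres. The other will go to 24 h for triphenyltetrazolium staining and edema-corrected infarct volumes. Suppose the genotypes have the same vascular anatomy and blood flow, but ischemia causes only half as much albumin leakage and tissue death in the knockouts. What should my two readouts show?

Let me take the readouts in turn. Evans blue binds albumin, so dye left after perfusion mainly reflects albumin that escaped between six and seven hours. You will have reopened the vessels four hours earlier, and flow is the same in both genotypes, so dye delivery should be equal. The left hemisphere gives you the background to subtract. Triphenyltetrazolium turns living tissue red, and by 24 hours the infarct should be a distinct pale area. Your edema correction keeps the greater swelling in wild types from inflating the difference.

I do wonder about pentobarbital, since barbiturates can protect ischemic brain, partly by letting animals cool. But both genotypes receive it, and you are holding them at 37°C. To hide the difference, it would have to nearly abolish the injury, and two hours of distal occlusion with the carotid clipped should still give a clear cortical infarct.

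As for numbers, if the standard deviation is roughly 30% of the wild-type mean, ten per group should comfortably detect a halving.

So I expect both genotypes to have more dye on the right, with the right-minus-left excess about half as large in the knockouts and similarly low values on the left. If you use a right-to-left ratio, the part above one will halve, so that 5 would become about 3. At 24 hours, the knockouts' corrected infarct volumes should be about half those of their wild-type littermates.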